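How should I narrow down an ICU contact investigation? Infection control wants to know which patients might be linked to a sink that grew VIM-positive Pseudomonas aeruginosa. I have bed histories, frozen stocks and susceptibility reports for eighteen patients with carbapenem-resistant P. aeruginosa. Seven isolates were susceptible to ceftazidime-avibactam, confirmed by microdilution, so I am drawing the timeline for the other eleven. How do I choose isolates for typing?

Your timeline could omit patients who carry the sink strain. VIM is a metallo-β-lactamase and escapes avibactam, but some isolates with working VIM still read susceptible, apparently because ordinary test media are short of the zinc it needs. Microdilution can miss them too. Expect somewhere up to one in ten P. aeruginosa carriers to look susceptible, though this varies, and members of one clone may behave alike.

1. Revive all eighteen stocks and run PCR for VIM, NDM and IMP.
2. Put every VIM carrier on the timeline and type it alongside the sink isolate, whatever its MIC.
3. For any carrier reported susceptible, warn the treating team that the result is unreliable. Whether such infections respond to the drug is unsettled.
4. Check those isolates by carbapenem inactivation with and without EDTA. Meropenem destruction that EDTA blocks points to a working metalloenzyme. If activity is absent, sequence the gene, which may be broken.

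Keep patients with a broken VIM gene in the investigation, since their isolates could still belong to the transmission chain.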